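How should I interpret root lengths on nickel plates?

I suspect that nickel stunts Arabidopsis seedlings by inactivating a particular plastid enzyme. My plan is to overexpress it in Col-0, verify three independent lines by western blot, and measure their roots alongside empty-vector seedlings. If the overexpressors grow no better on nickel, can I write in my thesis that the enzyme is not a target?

No, you could only write that extra enzyme did not protect Col-0 under those conditions. Your three lines control for insertion effects, but they all share one genetic background.

Yeast shows why that can matter. Additional ferredoxin protects the Hap1-defective strain BY4741 from copper, and repairing HAP1 suppresses the benefit. In W303 there is no detectable benefit at all, although weakening ferredoxin makes that strain copper sensitive. I can't say that plant accessions will differ this way on nickel, but it is worth checking before you exclude anything.

Make overexpressors and vector controls in a second accession, and compare them at a nickel dose that moderately shortens that accession's roots. Don't just choose the sickest mutant available, since antioxidant defects can cancel the yeast protection or turn it into harm. Next, compare a weak allele with wild-type Col-0 at a dose that hardly affects the latter, expressing each root length relative to the same genotype without nickel. Follow any hit by measuring damage to the enzyme, as a pathway neighbor can also improve growth.

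Keep the enzyme as a thesis candidate while you make those lines.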